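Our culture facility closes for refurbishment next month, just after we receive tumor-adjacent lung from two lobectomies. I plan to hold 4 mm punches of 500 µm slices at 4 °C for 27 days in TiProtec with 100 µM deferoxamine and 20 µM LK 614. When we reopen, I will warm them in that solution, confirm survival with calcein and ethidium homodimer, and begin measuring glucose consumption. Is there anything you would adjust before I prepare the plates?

Yes, drop the deferoxamine and LK 614 from your main stock. Near four weeks, lung slices stored and warmed with these iron chelators may have around a fifth of the metabolic activity of slices kept without them. Your stain depends largely on membrane integrity, so it could pass tissue that is barely metabolizing.

This advice rests on limited Alamar Blue evidence, so keep a small supplemented group from each donor as a check.

Rest the slices overnight, record baseline Alamar Blue, and randomize punches from the same slice between formulations. Leave them undisturbed in 500 µL with 1% penicillin/streptomycin. On day 27, warm them in place for three hours at 37 °C, then assay triplicates for two hours in warm, phenol-red-free DMEM/F-12. Use 100 × (stored − blank) / (baseline − blank) to decide which group is fit for the glucose work.

Budget for losing roughly half the fresh activity even without chelators. If you can borrow an incubator and start within two weeks, do so.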